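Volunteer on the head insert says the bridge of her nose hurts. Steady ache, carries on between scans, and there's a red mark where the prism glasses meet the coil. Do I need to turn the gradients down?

No, this sounds like pressure from the glasses. Gradient stimulation feels like tapping or twitching and stops when the scan does.

Bring her out now, remove the glasses and check the skin. Refit them to clear the coil, using thinner padding under her head if needed, or use a coil-mounted mirror. Padding the nose in a tight gap only adds pressure. Carry on once she's comfortable, and recheck the clearance in the final position.

The mark should fade within about half an hour. If it persists or blisters, or she felt heat, stop, get it examined and report it as a possible RF burn. Check the glasses for metal before reusing them.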